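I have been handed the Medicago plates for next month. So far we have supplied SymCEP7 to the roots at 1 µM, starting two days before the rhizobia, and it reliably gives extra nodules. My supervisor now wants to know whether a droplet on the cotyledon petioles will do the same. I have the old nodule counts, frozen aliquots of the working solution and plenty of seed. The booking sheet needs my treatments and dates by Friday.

I can't just reuse that solution. Petiole dosing bypasses the root endodermis, which probably keeps most peptide from its shoot receptor. On petioles, 1 µM should give fewer, later nodules than water, 100 nM nothing detectable, and 10 pM to 10 nM extra nodules. So I'll run tenfold steps from 1 pM to 1 µM, comparing each with water, with 10 nM as my positive control. My calendar changes too. Roots need their 48-hour lead, but droplets can start at inoculation. Starting the following day would probably miss the window.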